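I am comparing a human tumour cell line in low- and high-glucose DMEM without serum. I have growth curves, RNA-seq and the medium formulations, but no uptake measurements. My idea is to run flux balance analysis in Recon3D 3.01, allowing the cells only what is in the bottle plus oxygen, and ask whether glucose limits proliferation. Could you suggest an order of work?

First connect fatty acid synthesis to the model's generic acyl groups. In the cytosol, add stearoyl-CoA + oleoyl-CoA + palmitoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, and let Rtotal-CoA convert reversibly into both Rtotal2-CoA and Rtotal3-CoA. Equal proportions are only a starting assumption.

Without these links, closing sinks and demands leaves no way to build phospholipids, and both media give zero growth. Default settings mask the defect by feeding in triglyceride that your bottle lacks.

Next, apply your medium with sinks and demands closed. Use temporary demands to establish that all four donors can be made, avoiding the linoleoyl isomer, which humans must obtain from outside. Verify growth, then verify that a model denied all uptake produces no ATP or carbon.

Only then compare media. Bounds calculated as concentration over culture time can overstate glucose dependence. If your curves show a plateau, replace zero expression values, score reactions by summing isoenzymes and taking the minimum across subunits, and cap gene-associated fluxes at α × score. Reduce α until the growth pattern matches. This is a fit with thin experimental support, so test it at another glucose concentration.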